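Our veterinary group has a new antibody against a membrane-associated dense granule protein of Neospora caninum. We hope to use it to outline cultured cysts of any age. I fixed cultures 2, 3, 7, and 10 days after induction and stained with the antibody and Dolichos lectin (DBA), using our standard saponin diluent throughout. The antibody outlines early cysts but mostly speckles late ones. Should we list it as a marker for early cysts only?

Hold off, because the diluent may be erasing the late outline. In Toxoplasma, continuous saponin at only 0.01% can strip GRA5 from mature cysts while largely sparing young ones. That evidence is limited to one strain in fibroblasts and may not carry over to Neospora. Proteins also differ, so pilot the following on days 2 and 10 before repeating the series.

1. Fix three coverslips per age for 10 minutes in 4% paraformaldehyde, then quench in 0.1 M glycine.
2. Expose the first to 0.01% saponin once, for 10 minutes. Rinse, then use detergent-free block, antibodies, lectin, and washes. This matters most, since your usual diluent would restart the exposure.
3. Block the second with 0.01% saponin for 30 minutes at room temperature and retain saponin throughout staining. You need this because the short exposure leaves Toxoplasma walls unstained by DBA on days 1 to 3.
4. Handle the third like the second, substituting 0.2% Triton X-100. It gives access to the youngest walls and acts as an extraction control, but may weaken even early outlines.
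5. Locate cysts by transmitted light and verify them with a bradyzoite marker that works in Neospora. Choosing by DBA could exclude young cysts.
6. For every age and treatment, divide the number of outlined cysts by the number imaged.
7. Where DBA shows, mask each cyst at its widest plane and measure concentric one-pixel layers. Subtract background and scale each channel to its maximum. An antibody peak at or just outside the DBA peak suggests wall or membrane, which confocal imaging cannot cleanly distinguish.

If late outlines survive the short exposure but vanish in continuous detergent, suspect extraction, and specify the short exposure in the antibody's instructions. If they are missing under all treatments, a real change becomes more plausible, although poor access remains possible. Do not classify the antibody by its speckles, which could be displaced or newly accessible protein.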